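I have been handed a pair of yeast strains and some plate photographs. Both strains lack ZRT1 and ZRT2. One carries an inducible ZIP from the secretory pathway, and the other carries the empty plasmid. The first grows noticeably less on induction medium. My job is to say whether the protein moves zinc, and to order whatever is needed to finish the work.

Plates like these can arise from costly expression, from an organelle losing zinc, or from the cytosol receiving too much. I am tempted to dismiss the last in an uptake mutant, but it apparently happens, so I cannot call this yet.

What would separate them? Added zinc might hurt any ailing strain. Removing zinc should help only if there is an excess. I therefore need TPEN, which gets inside cells. I will spot both strains on galactose with and without 20 µM, going lower if the control falters. The ZIP strain must actually improve, because merely harming the control would also even them up.

A 3 mM ZnCl₂ plate is optional. Worsening would be supporting evidence, while recovery would suggest organelle depletion. Transport should also lower both ZRT1 promoter-luciferase and alkaline phosphatase activity relative to the vector.

If TPEN rescues, I will write "consistent with zinc transport into the cytosol." The precedent is slim and TPEN binds other metals, so I also want zinc add-back and an inactive mutant.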